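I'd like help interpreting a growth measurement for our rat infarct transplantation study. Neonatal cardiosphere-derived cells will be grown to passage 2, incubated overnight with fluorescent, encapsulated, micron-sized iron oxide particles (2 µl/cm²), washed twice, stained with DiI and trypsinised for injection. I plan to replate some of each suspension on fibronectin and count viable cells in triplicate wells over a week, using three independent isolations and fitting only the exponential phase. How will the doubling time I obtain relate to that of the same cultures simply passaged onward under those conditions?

I first ask what separates the replated cells from an ordinary passage. Both are trypsinised and grown on fibronectin, so those effects should largely cancel. The differences are the iron particles, DiI and some extra handling.

Could the labels slow division? Free iron can cause oxidative stress, but encapsulated iron oxide should release little in a week, and DiI is generally well tolerated at normal staining concentrations. Both also dilute as cells divide. Changing the doubling time would require a burden lasting several generations, which seems unlikely here.

Handling could kill some cells or delay attachment, but that shifts the growth curve without changing its exponential slope. Losing 20% at plating, for example, leaves every later count 20% lower and the doubling time unchanged. Fitting only the exponential phase takes care of this.

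I therefore expect essentially the same doubling time as in the same cultures passaged onward, within experimental scatter. I would calculate it as ln 2 divided by the slope of ln(viable count) against time for each isolation, with unlabelled sister wells at the same density if the match needs documenting. It describes the injected preparation's growth in culture, rather than its growth in the infarct.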